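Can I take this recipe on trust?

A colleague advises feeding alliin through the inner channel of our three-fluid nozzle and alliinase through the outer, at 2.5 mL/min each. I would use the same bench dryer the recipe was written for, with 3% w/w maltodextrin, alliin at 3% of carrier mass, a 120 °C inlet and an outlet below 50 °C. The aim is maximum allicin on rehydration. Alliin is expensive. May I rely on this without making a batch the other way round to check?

Best answer: Yes. You are describing the very conditions in which the advantage is established, so a reversed batch would only use up your alliin.

With this pair in maltodextrin at matched flows, outer-fed enzyme delivers the theoretical amount, which is 0.46 mg of allicin for every milligram of alliin. Moving the enzyme to the centre looks gentler but costs more than a fifth of that. Part of the substrate is no longer available, and topping up the dissolved powder with new enzyme recovers nothing. Exactly how the alliin goes missing is unsettled, but your choice doesn't depend on the explanation.

The one setting you left out is the enzyme dose. Weigh 1 mg of alliinase per 10 mg of alliin. Going up to equal masses gains nothing, and cutting to 1 mg per 100 mg loses about half the yield. Put the product straight into a dry, sealed container.

Skip the comparison and run it as advised, with the substrate in the centre and the enzyme around it.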